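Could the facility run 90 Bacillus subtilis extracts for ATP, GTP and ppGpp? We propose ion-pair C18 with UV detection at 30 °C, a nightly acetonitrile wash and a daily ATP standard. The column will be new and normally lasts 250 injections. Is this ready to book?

Your quality checks use one compound to vouch for another on a repeatedly used surface. Deposits that survive cleaning can spoil a strongly binding analyte while the rest still look acceptable.

With E. coli extracts, ppGpp can split after 30–50 injections, probably because divalent metals accumulate and bind its phosphates. We suspect the same for Bacillus. If so, integrating the sharp component would understate your later samples, even with ATP passing.

Please add a ppGpp standard at the start and every ten injections, comparing area, width and symmetry. Provided the column tolerates pH 8, schedule 20–30 mL of 50 mM EDTA, pH 8.0, initially every 20–25 injections. Rinse before and after with 5% acetonitrile, then do the organic wash and reload the ion-pair reagent. Also send an extract spiked at your expected ppGpp level. If we cannot quantify that on a washed column, book a separate anion-exchange run.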